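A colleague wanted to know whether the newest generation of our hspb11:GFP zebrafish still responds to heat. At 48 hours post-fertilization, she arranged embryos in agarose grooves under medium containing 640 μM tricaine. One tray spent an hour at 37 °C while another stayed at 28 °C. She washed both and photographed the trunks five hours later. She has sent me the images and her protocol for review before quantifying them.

Most of us would compare the trays and, finding them equally bright, blame transgene silencing. Yet a perfectly good line is expected to look flat under this protocol. Mild heating seems to act on the reporter by driving muscle contractions, which her medium suppressed during the one hour that mattered. No reanalysis can recover an induction that never occurred.

I recommend repeating the work with embryos free to move during heating, in small wells if she needs to track individuals. She should assign 20–30 siblings to each temperature without tricaine, and the same number to each temperature with it. After confirming extra twitching in the warm, drug-free group, she should wait 4–5 hours and only then anesthetize for matching lateral views.

Fold induction is mean trunk signal at 37 °C divided by that at 28 °C, calculated separately for each medium. A clear rise without tricaine shows that the line works. A ratio near one with tricaine fits dependence on activity, although excluding other drug effects would require another way of stopping contraction.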